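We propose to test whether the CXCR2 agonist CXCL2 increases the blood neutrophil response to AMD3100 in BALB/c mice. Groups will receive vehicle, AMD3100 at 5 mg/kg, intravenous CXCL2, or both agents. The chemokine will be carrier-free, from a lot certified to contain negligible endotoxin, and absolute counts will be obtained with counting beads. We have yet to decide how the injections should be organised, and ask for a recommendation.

Reviewer's response. Endotoxin in a recombinant protein is the customary objection to neutrophil experiments, and your certified lot answers it.

My attention goes to the fourth group, where a restraint is removed and a stimulus applied in the same animal. A system may react to a push very differently just as its brake is being released, so uneventful single treatments cannot vouch for the combined one.

AMD3100 releases the brake here, and CXCL2 supplies the push. With the related agonist CXCL1, at 40 µg/kg intravenously, simultaneous injection of your AMD3100 dose can be swiftly lethal even in wild-type mice. This is unexplained, rests on little evidence and varies between laboratories. It may not extend to CXCL2 or your strain, but the shared receptor is a reason to check. Otherwise you might lose the key group and abandon a pairing that different timing would have made usable.

Start from the sequence tolerated with CXCL1: give AMD3100, let 20 minutes pass, and only then inject the chemokine. Every group should get two injections at that spacing, with vehicle where appropriate. Plan for a modest gain, since staggered CXCL1 gives about 10 to 14 times baseline, no more than about twice either agent alone.

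Make the full experiment conditional on a pilot of that sequence in a few mice, at your chosen CXCL2 dose and routes. Specify humane endpoints, monitor continuously from the second injection, and sample before dosing and at one, two and three hours. Any distress should end the pilot until dose, route and interval have been reconsidered.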